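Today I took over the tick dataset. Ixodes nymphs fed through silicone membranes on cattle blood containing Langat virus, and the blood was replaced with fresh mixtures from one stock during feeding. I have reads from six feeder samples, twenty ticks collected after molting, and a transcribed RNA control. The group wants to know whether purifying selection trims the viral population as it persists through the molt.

Any claim about selection will rest on the feeder samples, and their virus sat in blood. Guanine may oxidize there and then pair with adenine during copying, leaving false G>U calls. Many would change amino acids, so their absence from ticks would look just like purifying selection. The RNA control gives me a general error floor, but it never met blood. Quality filters will not rescue me either, because the sequencer correctly reads an error already in the cDNA.

First I will call variants in each library at equal depth, keeping the rare ones. Cutting at 2% could erase most of the real input.

Next comes the check that matters most. I will tabulate all twelve substitutions in genome orientation, without pooling G>U and C>A. For each X>Y, I want a variant count and a rate, which is Y bases at consensus X positions over the summed depth at those positions. I will lay the six feeder spectra beside the tick spectra and plot calls along the genome, colored by type. A scatter of rare G>U enriched only in blood would point to damage, even if only some mixtures show it. If the ticks have it too, I should look at library preparation.

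If some feeders are affected, I will use an unaffected one as the baseline or ask for the stock to be sequenced. My fallback is to drop G>U across the affected frequency range in feeders and ticks equally, listing those calls as uncertain because some could be real.

Finally, I will calculate 1 − Σp² per site from the allele frequencies p, with and without G>U, and redo any raw-count metrics likewise. Do the feeders now agree better, and does the drop in ticks remain?

The evidence comes from a little mosquito work, with oxidation only inferred. If my spectra match, I will leave the calls alone.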